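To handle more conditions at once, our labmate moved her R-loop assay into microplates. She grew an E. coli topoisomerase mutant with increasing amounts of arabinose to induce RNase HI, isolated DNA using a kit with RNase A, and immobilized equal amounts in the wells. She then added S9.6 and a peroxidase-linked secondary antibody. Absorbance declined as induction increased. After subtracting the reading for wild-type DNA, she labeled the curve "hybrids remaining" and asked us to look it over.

The label is not yet justified, however smooth the curve. A well can hold double-stranded RNA that came through the RNase A step, and S9.6 recognizes it on plastic just as on a membrane. Because this RNA can dwindle as cells make more RNase HI, it could generate the whole dose response. Subtracting wild type cannot correct a background that changes from culture to culture.

She should rerun the plate with a matched pair for every arabinose level:

1. Put 300 ng of DNA into each of two tubes containing RNase III buffer and 2 units of RNase III.
2. Supplement the second tube with RNase H, and hold both at 37°C for three hours.
3. Recover the DNA with phenol/chloroform and ethanol, then coat wells equally.
4. Subtract the second well's absorbance from the first, and plot that against induction.

Wells given both enzymes should read close to the plate blank. Higher readings call for more enzyme or time and are excluded from the hybrid estimate. Enzyme-free aliquots will show how much RNA contributes in this format, which she cannot know beforehand. A decline in the corrected curve would support a real loss of extractable hybrids.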